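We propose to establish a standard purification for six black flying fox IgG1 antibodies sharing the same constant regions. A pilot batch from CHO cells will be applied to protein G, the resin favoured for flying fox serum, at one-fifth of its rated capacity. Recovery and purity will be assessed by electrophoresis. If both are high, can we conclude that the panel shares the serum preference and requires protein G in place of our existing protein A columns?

Reviewers often query overloading, but your pilot leaves ample spare capacity. My objection concerns the step from a heterogeneous sample to a uniform one. When unlike molecules are assayed together, the result describes their combined behaviour and leaves each one's properties uncertain. Testing only the option that suits the mixture then appears to confirm the assumption, since the alternative never gets a chance to succeed.

Here the heterogeneous sample is serum, and the uniform one is your IgG1. Other subclasses may account for the serum preference, although this explanation is untested. A successful pilot would show only that protein G works. Calling it necessary would commit you to new columns and typically harsher elution, at pH 2.7 instead of 3.0.

In fact, recombinant black flying fox IgG1 is recovered as functional antibody from protein A too, though equal yield and capacity have not been established. Please base the choice on that subclass and run the pilot on your existing columns. Elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, and neutralise promptly. Compare the load, flow-through and eluate by their heavy chains, since surplus free light chain can look like lost product. Budget for protein G only if much of the intact antibody remains unbound.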